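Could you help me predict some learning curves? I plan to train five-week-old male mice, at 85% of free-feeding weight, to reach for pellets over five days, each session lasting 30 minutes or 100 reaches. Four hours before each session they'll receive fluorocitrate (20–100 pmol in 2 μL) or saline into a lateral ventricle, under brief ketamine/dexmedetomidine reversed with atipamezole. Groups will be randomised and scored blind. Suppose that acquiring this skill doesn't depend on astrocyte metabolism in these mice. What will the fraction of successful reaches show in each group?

Both groups should improve along essentially the same curve. As a rough guide, expect success on 10–20% of reaches on day one, rising to 30–40% by days four and five, with the largest gains early. The exact levels will depend on your slot, pellet position and shaping, and some mice in each group will barely improve. You should see an effect of training day, with no consistent effect of treatment or dose and no difference in slope beyond sampling noise.

If acquisition doesn't need astrocyte metabolism, fluorocitrate would have to impair performance some other way to separate the curves. The obvious possibility is that a metabolic inhibitor in the ventricles makes the mice sluggish, so they practise less. That would require a substantial, sustained drop in attempts, which is unlikely at your doses. You are giving roughly a tenth to a fiftieth of the nanomole commonly injected directly into tissue to suppress glial metabolism, and it will be diluted and cleared by cerebrospinal fluid. The mice are also hungry, and 100 reaches in 30 minutes requires only one every 18 seconds, so a slightly slower mouse can still get much the same practice. Because you score successes as a fraction of attempts, making somewhat fewer reaches doesn't itself lower the score.

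The anaesthetic shouldn't separate the groups either. Atipamezole reverses the dexmedetomidine, four hours covers many half-lives of ketamine in a mouse, and the saline animals receive the same regimen. Any lingering effect of daily anaesthesia or food restriction would shift both curves together.

Plot each group's mean success fraction by day, with the mouse as the unit of analysis, and expect two rising curves that overlap through day five.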